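Dear student,

Anyone sorting rare fluorescent cells from zebrafish larvae would expect the most enriched genes to belong to those cells. Yet pancreatic genes can lead the list, possibly because digestive cells glow naturally or weakly express the reporter. More replicates don't help: when a selection rule admits a second population, it does so every time. I thought of this on reading your plan.

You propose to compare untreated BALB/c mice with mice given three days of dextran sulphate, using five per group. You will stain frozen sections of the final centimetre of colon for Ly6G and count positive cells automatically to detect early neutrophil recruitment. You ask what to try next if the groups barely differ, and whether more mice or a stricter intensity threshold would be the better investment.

Both options leave one signal in charge of identity, in a tissue where other cells may give it. Your stain is the equivalent of the sorting gate, and the gut lining is your pancreas. A few arriving neutrophils could be lost in a large, variable epithelial count, and you would wrongly decide that recruitment hadn't begun.

While the source of the fish signal is uncertain, yours is known. Distal colonocytes make abundant Ly6G even in healthy mice, whereas proximal ones make little or none, and no threshold can correct for real expression. Look at your controls for continuous positive rows along the surface. Then stain spare sections for neutrophil elastase and EpCAM, with DAPI, and count cells that have elastase but lack EpCAM. Untreated mice should fall to nearly zero. Please do that recount before ordering more animals.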